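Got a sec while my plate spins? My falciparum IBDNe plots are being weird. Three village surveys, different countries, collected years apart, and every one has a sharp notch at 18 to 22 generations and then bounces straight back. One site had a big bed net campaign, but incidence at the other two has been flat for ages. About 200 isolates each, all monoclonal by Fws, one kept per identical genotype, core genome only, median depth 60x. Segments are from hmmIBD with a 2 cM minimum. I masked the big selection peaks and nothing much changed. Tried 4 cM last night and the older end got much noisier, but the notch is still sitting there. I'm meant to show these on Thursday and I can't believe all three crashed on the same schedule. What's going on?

It's almost certainly an artefact, and my bet is close relatives. Segments from ancestors under 1.5 generations back can make IBDNe dip near generation 20. Removing clones leaves siblings, and a 4 cM cutoff keeps their long segments while weakening older estimates.

This may not hold everywhere or explain the whole notch, so test it. Return to 2 cM and divide each pair's total IBD by the map length. Drop the most connected isolates until no pair exceeds 0.5, then 0.35 and 0.2, rerunning each time. A shrinking notch points to relatives. Pruning is only a proxy for segment age, though, and overdoing it can inflate recent Ne.

If it persists, histogram the segment lengths and plot where those in any bump start and end. Endpoints stacking in all three villages implicate marker gaps (such as internal var clusters), core boundaries or bad SNPs. Drop segments supported mostly by empty sequence, remove offending SNPs, rejoin falsely split segments and rerun. Also confirm that both programs get the same map, about 15 kb per cM.

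If the lengths look smooth, suspect IBDNe's fit, which can oscillate with so little genome. Raise nits from 1,000 to 5,000, change the seed and drop each chromosome in turn. Check minregion too, since its 50 cM default can discard much of a masked falciparum genome.

The fallback is to simulate a constant population in msprime (DTWF model) and run it through your masks and pipeline, with and without segments younger than 1.5 generations. Calibrate your pruning there too.

For Thursday, overlay the three curves with intervals, before and after pruning, shade the notch as a suspected artefact, and don't attribute it to bed nets.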